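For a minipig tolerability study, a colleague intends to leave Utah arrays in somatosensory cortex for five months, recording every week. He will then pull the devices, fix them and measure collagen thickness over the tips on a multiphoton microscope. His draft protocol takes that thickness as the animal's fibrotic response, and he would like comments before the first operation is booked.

The protocol assumes that all the collagen grew after implantation. In people, Utah arrays can come out with original pia over their tips, and second-harmonic generation shows fibrillar collagen in pia and scar alike. A thickness measurement would add the two together.

Vessel matching is the working test on human explants. Its reliability in pigs has yet to be established, but it is the place to begin. He should photograph each cortical site sharply before insertion, because that picture cannot be obtained later. After removal, he should image the uncleaned array by second-harmonic generation, trace its vessels and superimpose the tracing and electrode positions on the photograph. As a check in this species, a tracing should fit its own site clearly better than another animal's.

For matched regions, he should plot the weekly spike amplitudes. Large spikes would weigh against the idea that those shanks never entered cortex.

I would approve the study with the photographs added and the endpoint renamed adherent tissue thickness. Matched areas should be recorded as containing pia, with scar not excluded, and all others as undetermined.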